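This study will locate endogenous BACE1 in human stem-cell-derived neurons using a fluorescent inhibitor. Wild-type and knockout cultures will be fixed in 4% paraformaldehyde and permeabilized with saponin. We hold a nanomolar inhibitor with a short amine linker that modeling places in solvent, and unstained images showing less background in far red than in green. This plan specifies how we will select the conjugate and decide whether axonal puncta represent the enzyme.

**Selection.** Binding will take priority over autofluorescence. A dye rivals the inhibitor in size and can shift potency a hundredfold despite an exposed linker. We will therefore make the sulfonated rhodamine Alexa488 conjugate first, since an Alexa647 version may stain live overexpressing cells yet fail after fixation. This preference has limited support, and rhodamines can also impair binding.

**Potency.** Conjugate and parent will be measured in one assay, with probe-only wells to detect dye interference. Fluorescence correlation spectroscopy will test for a slowly diffusing component after BACE1 is added.

**Occupancy.** We will estimate occupancy before washing as c/(c + Kd), where c is free probe concentration, treating IC50 as only a rough substitute for Kd.

**Staining.** Fixed neurons will receive 100 to 300 nM probe for 15 minutes at room temperature, followed by titration for contrast. If only parallel unfixed cultures stain, we will try labeling before fixation.

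**Acceptance.** Puncta will count as BACE1 only if they are absent from knockouts and abolished by preincubation with 2 µM unlabeled inhibitor.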